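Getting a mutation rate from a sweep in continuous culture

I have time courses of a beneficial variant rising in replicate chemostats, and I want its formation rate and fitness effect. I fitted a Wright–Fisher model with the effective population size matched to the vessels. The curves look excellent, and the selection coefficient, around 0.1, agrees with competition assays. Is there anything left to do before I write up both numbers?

Yes. Keep the selection coefficient, but expect that rate to be three- to fivefold high, with an interval that misses the truth. The rate absorbs timing errors, which neither good fits nor competitions reveal.

Simulate your chemostat from inoculation, including nutrient-limited growth and random divisions, washouts and mutations, using known parameters near your estimates. Fit those trajectories with Wright–Fisher, then divide your real rate by the estimated-to-true ratio.

Failing that, divide the estimate by four, its lower limit by five and its upper limit by three. Label this approximate, because the factor is thinly tested.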